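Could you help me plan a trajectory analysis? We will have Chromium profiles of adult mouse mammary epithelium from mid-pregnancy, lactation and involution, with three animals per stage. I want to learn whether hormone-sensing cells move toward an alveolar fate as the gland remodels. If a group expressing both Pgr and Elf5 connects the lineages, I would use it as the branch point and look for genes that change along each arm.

These profiles come from digesting a tightly joined epithelium and barcoding whatever enters each droplet, whether one cell or two. In adult mouse mammary data, some clusters connecting these lineages carry doublet signatures, even after sorting and in numbers far beyond loading predictions. Incomplete separation of neighbors is the likely cause. Trajectory software can draw a path straight through such a cluster, so screen yours first.

1. Cluster every animal separately, before integration, and flag mixed groups with raised transcript and gene counts and no distinguishing markers.
2. Score the cell cycle, especially in pregnancy. Retain groups with distinctive genes such as Mki67 or with singlet-level counts.
3. See whether DoubletFinder calls gather in the flagged groups. Workable settings are 20% expected doublets, pN = 0.25 and a sample-specific pK.
4. Average the parents' mean normalized profiles and correlate the result with each suspect, taking 0.99 or above as a working match. Compare each parent separately as well.

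Drop a group as putative doublets only when all this evidence agrees. Merge, repeat at 10%, and fit your trajectory to what remains.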